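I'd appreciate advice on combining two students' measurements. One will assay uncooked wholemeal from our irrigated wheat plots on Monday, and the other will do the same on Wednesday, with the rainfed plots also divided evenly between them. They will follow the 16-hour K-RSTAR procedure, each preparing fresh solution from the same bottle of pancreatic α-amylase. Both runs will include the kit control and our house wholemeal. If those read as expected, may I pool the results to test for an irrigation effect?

Resistant starch readings in raw wheat wholemeal can differ twofold between α-amylase lots while kit controls remain steady, which is why results from different lots need checking on the flours themselves. Your students will draw on one bottle, so there is no lot difference to check, whatever makes lots behave differently. Have them enter that bottle's lot number in their records and apply your ordinary acceptance checks. Then pool Monday's and Wednesday's results, include run as a block, and test the irrigation effect as usual.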